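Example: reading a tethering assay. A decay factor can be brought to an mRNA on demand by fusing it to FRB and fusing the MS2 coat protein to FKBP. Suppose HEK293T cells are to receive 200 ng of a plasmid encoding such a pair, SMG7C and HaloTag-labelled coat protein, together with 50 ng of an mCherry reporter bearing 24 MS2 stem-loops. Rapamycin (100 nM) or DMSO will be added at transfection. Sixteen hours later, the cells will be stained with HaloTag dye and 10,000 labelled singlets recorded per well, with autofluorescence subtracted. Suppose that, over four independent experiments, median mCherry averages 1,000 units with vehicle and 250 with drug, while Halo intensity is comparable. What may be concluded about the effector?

The drug lowers reporter protein by 75%, but it does two things: it joins FRB to FKBP, and it inhibits mTORC1. Reduced translation could therefore lower mCherry without any contribution from SMG7C. To explain the result, however, rapamycin would have to cut reporter synthesis about fourfold over sixteen hours. It inhibits mTORC1 only partially, largely sparing 4E-BP1 phosphorylation, and typically reduces bulk translation in cells such as HEK293T by roughly 10 to 30%. Its stronger effects fall on 5′ TOP messages, which an ordinary reporter is not. Moreover, the Halo protein is made from a cotransfected plasmid over the same period and is unchanged, which argues against any large general loss of expression. Even allowing a 30% nonspecific reduction, the fall from 700 to 250 would leave nearly threefold repression.

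A second consideration is that coat protein bound to 24 stem-loops can itself affect expression. That binding occurs in both conditions, at comparable coat protein levels, so it does not account for the difference. Because the drug is present from transfection, there is also no pre-existing pool of stable mCherry to obscure the response.

The supported conclusion is that SMG7C is an active effector whose rapamycin-induced recruitment lowers reporter expression about fourfold. Accelerated mRNA decay is the likeliest mechanism, given the known role of the SMG7 C-terminus in recruiting deadenylase. Fluorescence measures protein output, so assigning a decay rate would require RNA measurements, and a reporter without stem-loops would quantify the small direct contribution of the drug.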